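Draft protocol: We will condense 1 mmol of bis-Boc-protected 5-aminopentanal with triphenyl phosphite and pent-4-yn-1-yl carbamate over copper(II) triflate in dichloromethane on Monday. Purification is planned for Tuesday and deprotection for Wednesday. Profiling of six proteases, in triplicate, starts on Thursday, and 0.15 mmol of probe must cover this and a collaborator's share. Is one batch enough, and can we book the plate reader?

Comments: Both the quantity and the date rely on an acid-removable mask outlasting an acid-catalysed step. Where such a mask slips and the substrate can then react with itself, little product forms, and every later stage inherits the shortage.

That possibly explains why this aldehyde performs so badly: the Lewis acid may remove one Boc, leaving a form that cyclises. Expect 5% or less, or at most 0.05 mmol before deprotection. Thursday would arrive with a third of the probe at best. Double Boc protection needs replacing, and the timetable changes with it.

1. Prepare 5-azidopentanal, allowing 18 hours for azide substitution and 4 hours for oxidation. Wash out inorganic azide before using dichloromethane, acid or copper. Small azides can explode, so keep batches small, shielded and undistilled.
2. Condense for 16 hours at room temperature without reductants. Copper triflate in dichloromethane suits this phosphite, and should give about 60–70%.
3. Pilot the reduction with polymer-supported triphenylphosphine in THF, with water, allowing about 72 hours.
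4. Divide the requirement by the product of the fractional yields. If reduction gave 50%, you would need 0.15/(0.60 × 0.50), or 0.5 mmol of aldehyde.
5. Book the reader once the pilot yields intact amine, leaving three days for the main reduction.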